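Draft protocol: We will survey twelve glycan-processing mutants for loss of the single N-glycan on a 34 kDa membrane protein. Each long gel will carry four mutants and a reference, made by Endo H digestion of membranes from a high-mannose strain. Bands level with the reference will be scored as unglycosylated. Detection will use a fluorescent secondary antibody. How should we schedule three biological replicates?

Comments: The scoring uses a molecule with very little sugar to represent one with none. Whether a separation can tell such forms apart has to be measured, since migration is governed by shape, charge and SDS binding as well as size. Replication will only repeat any error in the reference.

Your reference retains one GlcNAc. A severely trimmed protein could match it three times and be called unglycosylated, while a truly bare one could run below it and go unscored.

An Endo H product of this size can lie visibly above the PNGase F product, although they differ by just 0.2 kDa. Mass is probably only part of the reason, and the effect is known from a single protein, so put a calibration first in the schedule.

1. Divide the high-mannose material into untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, which SDS inhibits, and digest completely.
2. Run the digests in adjoining lanes as thin, matched bands, and confirm that any gap recurs.
3. If it does, run each replicate set on its own day, with both digests on every gel and each mutant beside a PNGase F lane.
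4. If it doesn't, score matches as "little or no glycan" and reserve time for mass spectrometry.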